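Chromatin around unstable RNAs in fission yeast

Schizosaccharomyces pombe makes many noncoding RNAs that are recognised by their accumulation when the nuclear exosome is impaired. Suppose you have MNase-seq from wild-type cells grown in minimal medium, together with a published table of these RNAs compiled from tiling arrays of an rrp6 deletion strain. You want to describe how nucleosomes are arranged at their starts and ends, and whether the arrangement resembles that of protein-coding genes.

An average profile carries the features of every locus in the list, including those listed in error. Stable transcripts can have their own nucleosome-depleted regions, so a minority of them can put a shallow trough into a curve that would otherwise be flat. Begin, therefore, by retesting each RNA for accumulation.

Obtain replicated, strand-specific RNA-seq from wild-type and rrp6Δ cells in your medium. Scale coverage per ten million mapped reads, average the replicates, and calculate (mutant + 1)/(wild type + 1) at every base. A sustained ratio of about two or more confirms an entry. Good coverage without a rise argues against membership, while poor coverage decides nothing.

Next, plot occupancy in unscaled 500 bp windows around each end, separately for the whole table, confirmed entries and unconfirmed entries. Add coding genes and stable noncoding RNAs as references. Describe the class from the confirmed curve, leaving out features concentrated among the unconfirmed.

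The evidence for this distortion is limited and comes from budding yeast. Comparing your curves at several cutoffs will show whether it matters here.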